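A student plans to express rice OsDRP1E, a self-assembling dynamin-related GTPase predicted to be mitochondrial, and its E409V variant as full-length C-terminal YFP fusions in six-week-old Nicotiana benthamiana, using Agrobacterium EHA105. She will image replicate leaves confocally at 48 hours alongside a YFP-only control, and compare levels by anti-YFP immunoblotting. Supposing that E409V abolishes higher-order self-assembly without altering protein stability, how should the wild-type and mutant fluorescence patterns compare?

The pattern depends on how dynamin-related proteins gather at membranes. They are made in the cytosol and concentrate by assembling into rings and spirals, with many weak contacts adding up to stable binding. A bright spot represents many molecules in one place, so losing higher-order assembly should remove the spots even if the protein still forms dimers.

One concern is that C-terminal YFP could disturb targeting. It would have to mask an essential terminal signal or block assembly badly enough to make the wild type diffuse too. These proteins have no C-terminal membrane anchor and are generally recruited from the cytosol, and plant DRP1 proteins commonly tolerate fluorescent tags at that end. Both constructs also carry the same tag, so it is an unlikely explanation for a difference between them.

Strong transient expression could also enlarge wild-type assemblies or make the mutant aggregate. That might affect the odd very bright cell, but a stable mutant is unlikely to aggregate throughout the leaf at 48 hours. Comparing moderately expressing cells should be enough, and her blot will show whether levels are similar and whether cleaved YFP contributes to any diffuse signal.

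She should therefore expect wild-type OsDRP1E-YFP to form distinct puncta or speckles, plausibly associated with mitochondria, over some cytosolic background. E409V should lose most or all of those puncta and appear diffuse, filling the thin rim of cytoplasm and the strands crossing the vacuole. It will resemble YFP alone, except that the intact fusion, at roughly 95 kDa, should be largely excluded from the nucleus, which free YFP enters. The blot should show full-length bands of similar strength, even if the mutant looks dimmer because its signal is spread out. She will need a mitochondrial marker before calling the wild-type puncta mitochondrial.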